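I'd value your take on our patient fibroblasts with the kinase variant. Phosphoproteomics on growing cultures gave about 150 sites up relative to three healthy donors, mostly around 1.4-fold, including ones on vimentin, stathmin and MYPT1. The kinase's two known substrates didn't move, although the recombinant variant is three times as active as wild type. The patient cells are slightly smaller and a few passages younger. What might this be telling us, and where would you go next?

My best bet is a difference in proliferation. Vimentin, stathmin and MYPT1 are all phosphorylated in mitosis, and smaller, younger fibroblasts often cycle faster. A few extra mitotic cells could explain those modest increases.

Check the 150 sites for CDK1, PLK1 and Aurora motifs, and measure EdU and phospho-histone H3 at matched passage and density. Then compare contact-arrested cultures. If the differences vanish, they probably reflect cycling, although the variant could itself drive that.

The unchanged substrates suggest that the kinase needs a stimulus, is buffered by phosphatases or is poorly expressed. Confirm its abundance, then blot those substrates over a stimulation time course.

Before more phosphoproteomics, I'd correct the variant, or express wild type and variant comparably in one donor line, since one patient can't separate genotype from background.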